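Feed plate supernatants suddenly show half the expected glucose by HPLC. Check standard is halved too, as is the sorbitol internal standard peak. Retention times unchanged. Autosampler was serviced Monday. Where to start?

Start with the injection volume. Glucose, sorbitol and the check standard all halving means about half as much is probably reaching the column, while unchanged retention times argue against a flow problem.

1. Compare the method's injection volume and the configured syringe and loop sizes with what is actually fitted and with Monday's service report. A swapped part or reset setting best explains a consistent half.

2. Purge the syringe or metering device with degassed wash solvent, then inject the standard five times. Scattered areas suggest air or a leak, whereas tight, low areas point to configuration.

3. Inject from a full vial with no cap. If the area recovers, the needle is sampling too high or the vial is pulling a vacuum, so adjust the depth or use pre-slit septa.

4. Inspect the needle seat, loop fittings and valve for drips or crust, and remake any leaking connection.

If it's still low, weigh a vial of water before and after ten injections. Ten 10 µL draws should remove about 100 mg, plus any flush volume. A shortfall warrants calling the engineer back. A correct draw leaves an internal valve leak or changed detector scaling.

Your results are probably recoverable from the glucose to sorbitol ratio, provided the check standard passes when calculated that way. Keep the supernatants frozen and reinject a few after the fix.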